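Dear student,

Someone skimming a survey of red deer hides might decide that the worm Onchocerca flexuosa is absent. Yet its nodules mostly stay on the carcass at skinning, while a related worm's come away with the hide.

Biochemists can be fooled too. Purifying the protein versican from diseased aorta by its charged sugars leaves out fragments that carry none, so one end of it seems scarce. Each method keeps a portion that differs systematically from the rest.

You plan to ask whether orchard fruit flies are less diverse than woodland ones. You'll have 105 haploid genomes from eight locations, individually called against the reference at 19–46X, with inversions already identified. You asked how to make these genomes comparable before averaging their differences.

That means leaving something out, and an omission linked to what you're measuring shifts the answer. Keeping only sites called in nearly everyone would be your skinning knife. Variable sites fail most often, so they'd be left behind like those nodules and fragments. Both habitats would seem short of diversity, and a real contrast could be obscured.

Such a filter makes depth bias look cured while discarding much of the variation in favour of reference-like sequence. Make your cut among genomes. Graph distance to the reference against depth, and take those beyond the bend, which may lie around 25X. Accept missing calls, scoring each pair on all its jointly called sites. Let shallower genomes into a comparison only when both sides have similar depth.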